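Can the means of delivering a treatment obscure what it does? Artificial saliva, used to apply product extracts to sheets of oral cells, can itself raise the inflammatory messenger IL-8, for unknown reasons. An irritant may then add little that is detectable. Any carrier that provokes the measured response poses this risk.

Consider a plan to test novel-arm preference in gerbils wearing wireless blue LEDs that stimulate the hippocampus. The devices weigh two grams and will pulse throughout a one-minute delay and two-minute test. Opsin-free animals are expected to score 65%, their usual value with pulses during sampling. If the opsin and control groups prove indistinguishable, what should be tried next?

Again, the only reference animals receive the full delivery procedure, which may consume the available response. The LED's light is the carrier, neural activation the extract, and loss of preference the inflammation. If light alone flattens preference, disrupted retrieval could be reported as spared.

In mice, illumination through the delay and test can lower opsin-free controls to chance, probably by distraction, whereas sample-phase illumination does not. Whether gerbils with LEDs respond similarly needs checking, so the 65% cannot simply be transferred. First test the controls against 50%, and report a failed assay if both groups sit there. Next compare device-wearing, opsin-free groups with LEDs off, on during sampling, and on during delay and test. Covering the device may help, but repeat the experiment only once controls show clear preference under the intended timing.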